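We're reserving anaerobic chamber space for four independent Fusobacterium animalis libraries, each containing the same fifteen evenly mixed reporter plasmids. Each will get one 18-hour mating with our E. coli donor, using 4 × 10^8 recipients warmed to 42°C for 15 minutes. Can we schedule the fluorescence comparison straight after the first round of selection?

Your timetable assumes that every replicate fills up on its first attempt. With a rare event, that takes either many cells or a boost that works, and a stress that aids conjugation elsewhere needn't aid it in your organism.

F. animalis yields 10^-8 to 10^-7 transconjugants per untreated recipient, so expect 4 to 40 per library. Fifteen plasmids need about 86 for a 95% chance of completeness. Your replicates would probably contain different subsets, and you would be mating again on assay day.

Swap the warming for 15 minutes in 12% ethanol, then wash the recipients before combining them with donor. Evidence is limited to one strain, where ethanol helps about fourfold, for reasons unknown, and your heat step has no significant effect. Reserve a preliminary round to compare survival and total colonies with untreated cells. Plan on 10^10 recipients per library until you have that result, and start the assay once genotyping finds all fifteen in each.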